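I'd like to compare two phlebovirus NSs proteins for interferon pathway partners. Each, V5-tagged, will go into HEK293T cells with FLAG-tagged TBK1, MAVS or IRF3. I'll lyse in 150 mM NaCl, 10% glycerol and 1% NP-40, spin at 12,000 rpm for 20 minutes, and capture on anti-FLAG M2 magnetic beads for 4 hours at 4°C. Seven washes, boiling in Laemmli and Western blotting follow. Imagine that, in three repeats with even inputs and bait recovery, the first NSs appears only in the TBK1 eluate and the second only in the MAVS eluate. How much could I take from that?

Co-immunoprecipitation works best on soluble proteins whose complexes survive detergent and washing, and which have little affinity for the capture matrix. Each assumption can be checked against these materials.

Overexpressed NSs could stick to the beads or the M2 antibody. However, every sample contains the same beads and antibody, so such sticking should put a given NSs in all three eluates. To explain this pattern, background would have to vary sharply and reproducibly with the bait, in a different direction for each NSs, despite even inputs and recovery. That is very unlikely, and the negative baits serve as strong specificity controls.

Solubility is less assured. Some phlebovirus NSs proteins form inclusions or filaments, and overexpressed MAVS is a membrane protein that aggregates, so the spin may discard part of each. This would undermine the comparison if one NSs or bait were largely absent from the cleared lysate. Here, however, each NSs is recovered with one partner, all baits are captured, and inputs are even, assuming that they were sampled after the spin. Indiscriminate trapping in MAVS aggregates is also a poor explanation, since the first NSs is not recovered with them. A complex confined to the pellet could still be missed.

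Finally, the method assumes that complexes dissociate slowly. Four hours of capture and seven washes can remove weak partners, while endogenous proteins can bridge strong associations. This limits the meaning of blank lanes and of the word "binding", but does not invalidate the positive lanes.

The result is therefore good evidence that the two proteins have different partner preferences: the first associates with TBK1-containing complexes and the second with MAVS-containing complexes under these overexpression conditions. It does not establish direct contact, exclude weaker interactions or show inhibition. An interferon-β reporter assay driven by MAVS, TBK1 and active IRF3 would test whether the difference is functional.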